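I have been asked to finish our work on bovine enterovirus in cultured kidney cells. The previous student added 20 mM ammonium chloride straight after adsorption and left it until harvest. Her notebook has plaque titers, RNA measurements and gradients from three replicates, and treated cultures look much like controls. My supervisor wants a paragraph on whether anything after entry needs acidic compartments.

The usual reasoning is that the drug was present for every step, so every step has been tested. That assumes cells exposed for hours behave like cells just meeting the drug. A dose that leaves yield normal when given early can sharply cut titer, RNA and new capsids when first given during exponential growth. Her replicates and readouts share one schedule, so their agreement cannot reassure me.

Above all, I need to vary the start time.

1. I will run a synchronized, single-cycle growth curve to locate the rise in RNA and titer.
2. Separate cultures will get drug after adsorption, before the rise, halfway up, at its end and on the plateau. Sensitivity can vanish within a sixth of the cycle, so I will space additions more tightly than that around the rise.
3. I will match medium changes in controls, harvest together and calculate log10(treated/control) for titer and RNA. Samples taken at each addition will distinguish stalled accumulation from loss.
4. I will test entry separately by binding virus in the cold, warming briefly with drug and washing it out.
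5. I will measure vesicle pH during the rise under both long and fresh exposure, and repeat the additions with bafilomycin.
6. At any sensitive time, I will examine empty and full capsids, maturation cleavage and double-stranded RNA staining. Before blaming assembly, I will check viral protein synthesis and compare with a replication inhibitor.

Evidence for this reversal is narrow, and it may not occur here. Cells might compensate during long exposure, or a sudden pH shift might do damage. Reacidification only under long exposure would favor compensation.

Today my paragraph can say that final yield was unchanged under continuous treatment. I will write "dispensable" only if timed additions also do nothing while the vesicles are demonstrably neutralized.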